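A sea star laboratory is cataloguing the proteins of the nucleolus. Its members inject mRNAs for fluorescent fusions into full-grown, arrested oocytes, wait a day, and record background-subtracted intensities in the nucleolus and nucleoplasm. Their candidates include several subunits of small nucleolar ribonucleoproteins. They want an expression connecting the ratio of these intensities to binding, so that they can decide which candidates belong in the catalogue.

Assume that all binding sites start filled with untagged protein. Occupants leave at rate k, and the number of sites grows at fractional rate g. If tagged molecules form a constant fraction f of the free pool, their share of sites, b, follows

db/dt = (k + g)(f − b).

Starting from zero gives b = f[1 − exp(−(k + g)t)]. With a steady site concentration S, and free protein at concentration C in both compartments, the measured ratio is

R = 1 + (S/C)[1 − exp(−(k + g)t)].

In an arrested oocyte, g is nearly zero. If kt is also tiny, R stays near one even for a true resident. More mRNA only raises C. Making new sites, by contrast, raises g and permits enrichment.

Therefore, inject the same full-length constructs into zygotes, image after nucleoli form, and recalculate R, with fibrillarin as a control, before rejecting core subunits.

This model could explain why Xenopus Gar1 and Nhp2 accumulate in oocytes while Dkc1 and Nop10 do not, and why Dkc1 succeeds in embryos. The exchange rates are unmeasured, so sea stars need their own pilot.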